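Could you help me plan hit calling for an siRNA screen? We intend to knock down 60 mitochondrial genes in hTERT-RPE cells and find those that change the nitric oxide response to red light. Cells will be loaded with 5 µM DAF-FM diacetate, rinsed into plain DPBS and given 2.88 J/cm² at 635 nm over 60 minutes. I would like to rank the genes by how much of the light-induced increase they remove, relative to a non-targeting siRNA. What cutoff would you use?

Your plain DPBS contains no fuel, so your non-targeting cells are unlikely to have an increase for any knockdown to remove. Under these conditions, light leaves the signal unchanged without substrate, raises it about 15% with 8 mM pyruvate, and lowers it about 20% an hour later with 8 mM succinate. Settle the buffer before the cutoff.

1. Make DPBS with 8 mM sodium pyruvate your default.
2. Plate non-targeting cells for a pilot with pyruvate, no substrate and any other fuel you want. Expose half the wells in each buffer and cover the rest with foil.
3. Include exposed and covered cell-free wells for each buffer. Use free DAF-FM in these, because the diacetate needs cellular esterases.
4. Read immediately after exposure and an hour later. Look for tight covered replicates and a raw difference well beyond their scatter.
5. Keep another fuel if it gives a rise that requires cells. If nothing rises, check dye loading and light dose. If cell-free wells shift similarly, bring in an independent NO assay now.
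6. In the screen, give every siRNA its own exposed and covered wells on one plate. Calculate 100 × (exposed − covered) / covered, and keep the raw values alongside. Dim wells exaggerate percentages, and baselines fall to about a third of the pyruvate level without substrate and a sixth with succinate.

Why would fuel reverse the response? The cause has not been determined. Pyruvate mainly supplies complex I through NADH while succinate feeds complex II, which might account for it. Cell health, dye loading or dye chemistry could too, so the succinate drop may not represent NO.

Start the screen in pyruvate once the pilot shows a clear rise. Shortlist genes whose responses reproducibly lie outside the non-targeting scatter, and confirm them with an independent NO assay.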